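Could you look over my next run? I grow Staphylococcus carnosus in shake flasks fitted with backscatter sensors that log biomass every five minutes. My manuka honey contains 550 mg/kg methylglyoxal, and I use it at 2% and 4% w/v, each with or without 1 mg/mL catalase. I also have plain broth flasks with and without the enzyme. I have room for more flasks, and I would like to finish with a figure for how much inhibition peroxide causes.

Use the spare places for artificial honey containing 550 mg/kg methylglyoxal (MGO), at 2% and 4%, with and without catalase. The enzyme can partly relieve inhibition by MGO alone, so your present comparison could count some MGO activity as peroxide. Broth with catalase cannot expose this because it contains no added MGO. The evidence is limited and the mechanism unsettled, so you need your own measurement.

Replicate the flasks, include a sugar-only control and log for 24 hours. Weak manuka mainly extends lag, leaving final biomass much the same. Find when each flask reaches 10% of the untreated maximum blank-corrected signal, then subtract the time for broth with the same enzyme treatment. Leave flasks that never cross out of the arithmetic.

At each dose, let P be the delay catalase removes from manuka and R the delay it removes from the artificial honey. Divide P − R and P by manuka's enzyme-free delay for a rough, unvalidated range of peroxide shares. Claim a contribution only if P exceeds R beyond replicate error, and check by assaying peroxide in diluted honey.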